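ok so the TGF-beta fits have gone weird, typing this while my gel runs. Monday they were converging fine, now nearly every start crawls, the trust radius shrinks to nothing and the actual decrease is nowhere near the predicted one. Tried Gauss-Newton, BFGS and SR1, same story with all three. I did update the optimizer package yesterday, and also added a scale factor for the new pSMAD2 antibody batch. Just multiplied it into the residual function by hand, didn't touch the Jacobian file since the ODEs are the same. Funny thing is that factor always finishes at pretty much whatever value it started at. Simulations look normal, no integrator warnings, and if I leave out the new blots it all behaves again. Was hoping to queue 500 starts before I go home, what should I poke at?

It's almost certainly the Jacobian file. The ODEs are unchanged, but the residuals aren't, so the optimizer is predicting decreases from the wrong derivatives. That explains the collapsing radius with all three methods, and the factor stays put because its derivative is missing or zero.

Assuming your new residuals are r = (s*y - data)/sigma, do this before queuing:

- Multiply the existing Jacobian entries for the new blot rows by s.
- Add a column for s, containing y/sigma in those rows and zero elsewhere. If you fit ln(s), use s*y/sigma, and multiply that by ln(10) for log10(s).
- Compare every column with central finite differences, using steps around 1e-4 in log parameters and tight integrator tolerances. Test with s at 2 or 3, because s = 1 hides the missing multiplication. The sizeable entries should agree to three or four digits.
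- Run five starts, and queue the 500 if s moves and the actual decreases roughly match the predicted ones.

The package update is unlikely to be responsible, since everything works without the new blots. Only roll it back if the derivatives check out and the fits still crawl.

If you run out of time tonight, switch to a finite-difference Jacobian and queue a smaller batch. It will be slower, but you should have usable fits by morning.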